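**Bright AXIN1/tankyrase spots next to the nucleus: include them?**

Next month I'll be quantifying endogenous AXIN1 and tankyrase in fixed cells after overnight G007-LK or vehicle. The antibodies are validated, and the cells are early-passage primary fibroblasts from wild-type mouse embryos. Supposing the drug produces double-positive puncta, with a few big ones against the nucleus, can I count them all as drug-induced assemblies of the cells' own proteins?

**Best answer:** Yes. Such spots are a concern in HEK293 cells, where resident adenoviral E1B-55k packs AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. That varies between labs, which is why 293 users check their stocks with an E1B-55k co-stain and knockdown.

Your primary mouse fibroblasts have no E1B-55k, and sitting beside the nucleus doesn't make a spot an artifact. Use the same exposure and threshold for both groups, count every double-positive punctum, big ones included, and report the increase per cell over vehicle.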